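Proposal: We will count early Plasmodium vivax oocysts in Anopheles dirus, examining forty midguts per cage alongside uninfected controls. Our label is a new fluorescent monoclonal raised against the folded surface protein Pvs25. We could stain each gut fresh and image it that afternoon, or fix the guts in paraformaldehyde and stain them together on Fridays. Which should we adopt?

Review: In the second option, a chemical treatment comes between the target and the only probe that reports it. A probe registers just the sites it can still recognise, so anything that covers or reshapes them makes abundant material seem scarce. Protein chemists meet this when amyloid fibrils grow with an amphipol polymer: their reporting dye barely brightens, possibly because polymer coats its binding grooves.

Here the fixative could spoil the antibody's site, and infected cages would be scored as lightly infected or clean. The uninfected controls would be blank either way.

For your antibody this is only a suspicion, but it has a close precedent. Clone 32F71, against the P. falciparum counterpart Pfs25, apparently fails to recognise paraformaldehyde-fixed ookinetes, probably because its site changes shape. It does work on unfixed guts for early oocysts and on acetone-fixed bloodmeal smears.

I recommend fresh staining in PBS without detergent, titrating the antibody from a starting incubation of 30 minutes. Before adopting Friday batches, split a known infected cohort between the two preparations, and accept fixation only if the counts agree. Keep some mosquitoes for conventional counts of mature oocysts as well.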